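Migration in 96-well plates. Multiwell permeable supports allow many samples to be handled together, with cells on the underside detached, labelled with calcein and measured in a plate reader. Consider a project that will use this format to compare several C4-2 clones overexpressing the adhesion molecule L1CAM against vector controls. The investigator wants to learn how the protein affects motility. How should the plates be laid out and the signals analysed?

The usual approach is to seed heavily and incubate overnight for a strong signal, but this can give a direction that holds only under those conditions. L1CAM-overexpressing C4-2 cells migrate much less than controls in a dense, longer assay and more in a sparse, shorter one. They probably restrain one another on a crowded membrane. Reading fluorescence does nothing to remove the dependence on protocol, so the design must include both conditions.

First, scale the seeding by membrane area. The reference amounts are 2 × 10⁵ and 2 × 10⁴ cells in a 24-well insert of about 0.33 cm², or roughly 6 × 10⁵ and 6 × 10⁴ cells per cm². Multiply these by the area of your membrane, and retain 8 µm pores.

Second, pilot test and control cells at the lower density to find an early time with signal clearly above background. If the reader cannot detect so few cells, count them by imaging.

Third, run a dense plate for 16 hours alongside a sparse plate for the chosen time, each carrying vector controls and blanks. Cut density and time together at this stage, because it is the combination that is known to reverse the result. Convert signals to cell numbers with a standard curve for each line, and calculate clone-to-control ratios within each plate.

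Fourth, follow up any disagreement by running both densities for one duration, inspecting the upper surfaces for clumps before removing cells. A persisting shift shows that density matters. If the ratios converge, compare early and late readings at a single density. Since rapid attachment can raise an early signal, use single-cell tracking before attributing it to individual motility.

Finally, report the common direction for clones on which the plates agree. For the others, give both ratios and state that the effect depends on assay conditions.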